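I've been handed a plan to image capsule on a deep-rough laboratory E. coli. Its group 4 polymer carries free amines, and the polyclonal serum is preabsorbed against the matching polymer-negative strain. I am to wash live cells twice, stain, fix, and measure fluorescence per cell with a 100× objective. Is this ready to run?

Most people would ask about antibodies binding other exposed antigens, but preabsorption addresses that. I'm more interested in why the harsh step comes last, as though the target couldn't bear it. An abundant target can take heavy damage and still register. Even ubiquitin's delicate bond to cysteine can be identified after boiling and digestion, because some of it persists.

My epitopes may similarly outlast formalin, and postponing it may leave me underestimating capsule. In cytometry of a deep-rough strain, live staining can be dim and variable, and fixing afterwards doesn't rescue it. Early fixation probably cross-links loose chains through their amines. For my slides, that remains a suspicion.

I'll therefore test fixation before washing: one gentle spin, then PBS with 0.5% formalin and no Tris, glycine or BSA, agitated overnight at room temperature. I'll compare both orders on several split cultures, and switch if fixing first gives stronger, steadier staining while polymer-negative cells remain dark.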